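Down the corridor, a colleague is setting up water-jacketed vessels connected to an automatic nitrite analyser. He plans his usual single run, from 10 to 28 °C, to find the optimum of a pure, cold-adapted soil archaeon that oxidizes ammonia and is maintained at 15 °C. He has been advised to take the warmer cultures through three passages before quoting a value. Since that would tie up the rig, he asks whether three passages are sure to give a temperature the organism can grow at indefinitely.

No. Three passages are a reasonable starting point, but they are not a proven threshold for lasting stability. They are still worth the rig time, because they can expose a decline that his single run cannot show.

In pure culture, a cold-adapted soil archaeon can produce nitrite fastest at a temperature where it then slows from transfer to transfer, even after the second passage. A few degrees higher, it can be active at first and nearly stop after one transfer. One run can therefore overstate both the optimum and the upper limit, the former by about 3 °C. Frequent automatic readings only describe that first batch more precisely.

He should inoculate triplicate vessels from one culture, include 15 °C, and keep them dark and unstirred in his usual medium with 1 mM ammonium. Each rate should come from the linear region of log nitrite against time. When the fastest vessels and those one setting warmer each reach 600–700 μM, he should mix them and transfer 20% v/v to fresh medium at the same jacket temperature. He should then repeat the transfer and compare all three rates. A continuing fall disqualifies that temperature.

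The reason for such a fall is unsettled. Heat damage might build up too slowly to show in one batch. Alternatively, warm cultures might be transferred later in growth or with unevenly sampled clumps, which could make a usable temperature look bad.

For a borderline result, he should transfer well-mixed triplicates at the apparent optimum and at 15 °C, with nitrite and dilution matched. Slowing confined to the warmer set calls for a cooler candidate. Slowing in both points to medium or handling, while steady rates in both call for one confirming passage.

He should reserve the rig for three passages and quote the fastest temperature that holds its rate through them.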